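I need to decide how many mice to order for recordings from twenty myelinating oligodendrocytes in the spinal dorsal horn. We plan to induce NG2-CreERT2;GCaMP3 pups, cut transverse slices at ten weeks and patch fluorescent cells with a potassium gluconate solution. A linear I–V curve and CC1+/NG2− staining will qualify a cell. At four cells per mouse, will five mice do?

My arithmetic assumes that everything meeting the entry rule is the thing I want. But identifying traits are often shared with relatives, which then swell the tally. In sepsis, beads against the granulocyte marker CD66b also collect monocytic cells, and the mixture looks pure when checked with that same marker.

My relatives would be premyelinating oligodendrocytes, which are already linear and CC1+/NG2−. They could even dominate: in the barrel cortex of this line, GCaMP3 dims with maturation, and visible cells with this profile are mostly negative for myelin basic protein (MBP), even in adults. I can only suspect the same in cord, but five mice might give me twenty recordings of the wrong stage.

So I'll run a pilot before fixing the number. I'll fill cells with biocytin, stain for MBP using 1% Triton and four nights in primary antibody, and count only those continuous with positive sheaths. I'll also amplify fixed sections with anti-GFP. If myelinating cells appear only after amplification, I'll move to a reporter verified to stay bright in them. The order will rest on sheath-confirmed cells per mouse.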